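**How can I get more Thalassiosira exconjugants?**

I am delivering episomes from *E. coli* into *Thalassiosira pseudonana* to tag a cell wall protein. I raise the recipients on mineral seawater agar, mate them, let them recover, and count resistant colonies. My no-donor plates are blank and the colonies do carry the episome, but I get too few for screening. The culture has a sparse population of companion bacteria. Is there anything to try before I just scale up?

**Best answer:** Test LB in the plates on which you raise the recipients. Mineral agar seems sufficient for a photosynthetic organism, yet *Phaeodactylum tricornutum* grown with 5% LB yields about twice the cells, and those cells give about twice the exconjugants at matched density. That holds with a low bacterial load, so your companions need not rule it out. Scaling up alone would miss any gain per cell.

Support for this is limited to one *Phaeodactylum* strain, so your species needs its own comparison.

1. Split one starter between your usual agar and the same agar containing 50 mL LB per litre, keeping the salinity equal. Prepare several plates of each.
2. Grow both sets for four days under your normal conditions.
3. Inspect them microscopically. If bacteria have taken over, reduce them in the stock and restart.
4. Count the diatoms harvested per plate, then adjust all suspensions to one density.
5. Mate them with one donor preparation, keeping mating agar, recovery and selection identical.

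Switch if harvest multiplied by colonies per recipient is consistently higher with LB.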